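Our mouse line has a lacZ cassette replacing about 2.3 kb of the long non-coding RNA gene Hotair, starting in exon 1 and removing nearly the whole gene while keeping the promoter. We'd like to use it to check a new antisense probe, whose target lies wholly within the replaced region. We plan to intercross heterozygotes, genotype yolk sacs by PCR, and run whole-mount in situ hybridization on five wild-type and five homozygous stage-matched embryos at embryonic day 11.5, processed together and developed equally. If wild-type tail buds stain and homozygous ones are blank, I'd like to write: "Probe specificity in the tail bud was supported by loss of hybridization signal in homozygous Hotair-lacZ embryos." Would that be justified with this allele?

A specific probe should stain wild-type tail buds and leave homozygous ones blank, because its target has been deleted. The plan turns on whether a nonspecific probe could plausibly give the same result.

The retained promoter is the first consideration, since it may still drive a transcript containing lacZ and residual Hotair sequence. That would matter if the probe overlapped what remains, but its target lies wholly within the replaced region. Nor should the reporter contribute colour, as β-galactosidase does not act on the usual alkaline phosphatase substrates. Either problem would in any case add mutant signal, and could not produce a misleading blank.

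The strongest alternative is that the probe recognizes another RNA which the allele also removes. Hotair sits within the HoxC cluster, whose posterior genes are expressed in this region, and a deletion or inserted cassette can affect its neighbours. That would be a serious concern when assigning a phenotype to Hotair RNA. To explain this result, however, the probe would have to cross-hybridize with the very transcript affected, and that transcript would have to become undetectable throughout the tail bud. Proximity supplies no sequence complementarity, and a modest change in a neighbour would leave staining behind. An opposite-strand transcript running through the deleted interval would have the same sequence as the probe and would not pair with it. The alternative therefore needs two separate coincidences, whereas loss of the intended target follows directly from the allele.

A blank could also reflect missing tissue or technical failure. The tail bud is directly visible in a whole mount, however, and stage matching deals with a timing difference. With joint processing and equal development, sporadic failure is very unlikely to strike all five homozygotes while sparing all five wild types. Maternal contamination of a yolk sac would tend to make an embryo appear heterozygous, excluding it from the comparison without creating a false contrast.

The proposed sentence is also suitably limited, since it says "supported" and confines the claim to the tissue examined. The experiment should go ahead with this allele, and if the expected pattern appears, the sentence is justified as written.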